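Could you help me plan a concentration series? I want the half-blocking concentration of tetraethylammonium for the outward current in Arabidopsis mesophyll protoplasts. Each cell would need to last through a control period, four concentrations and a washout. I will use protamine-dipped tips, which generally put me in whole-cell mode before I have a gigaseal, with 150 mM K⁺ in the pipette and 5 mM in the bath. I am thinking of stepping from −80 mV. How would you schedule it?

Change the hold first, because your estimate needs a lasting, steady baseline. Anecdotally, protoplasts that break in unsealed often develop ever larger inward current at negative holds and are lost, whereas at 0 mV they usually quieten. Dial in 0 mV before contact, wait about ten minutes, and go back there for 20–30 seconds between sweeps. The channels stay open, so don't subtract leak from that level. Drop cells whose background conductance keeps increasing. In the others, record your control after settling, then run the four concentrations and the washout.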